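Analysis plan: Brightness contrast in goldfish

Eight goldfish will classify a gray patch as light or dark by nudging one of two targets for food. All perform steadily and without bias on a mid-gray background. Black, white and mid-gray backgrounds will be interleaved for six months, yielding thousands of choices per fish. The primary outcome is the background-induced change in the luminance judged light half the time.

Analysis will run during testing and control feeding. After each choice, a joint psychometric fit with informative priors will split each background's midpoint into a common decision bias and a perceptual offset, fixed at zero for mid-gray. The rewarded light/dark division will move by that offset only.

We reject feeding ambiguous trials randomly, always or never, because the remaining errors would be asymmetric, teaching criteria that mask the illusion. As this approach is little tested, we will verify it on simulated learners and monitor offsets for decay.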